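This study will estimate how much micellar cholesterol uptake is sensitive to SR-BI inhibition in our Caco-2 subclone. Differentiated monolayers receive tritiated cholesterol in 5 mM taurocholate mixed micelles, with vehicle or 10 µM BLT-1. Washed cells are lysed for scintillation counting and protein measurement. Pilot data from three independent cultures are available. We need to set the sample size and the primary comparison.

We will size the study directly from the pilot. Probe choice would take priority over replication if the readout were 22-NBD-cholesterol, which can remain at vehicle levels in this system while BLT-1 suppresses 21-methylpyrenyl-cholesterol uptake by more than 60%. Our tracer is radiolabelled cholesterol, which depends on its carrier, so no replacement is needed. Nor is there an NBD passive control to validate against its possible sensitivity to high-dose ezetimibe or, as in mouse macrophages, SR-BI loss.

Counts will be corrected for background, divided by protein, and averaged within each culture and treatment. We will analyse the log ratio of BLT-1 to vehicle for each culture.

For 80% power at a two-sided 5% level, the starting estimate is n = 7.85 × (s/d)², where s is the pilot standard deviation of log ratios and d is the smallest log ratio of interest. We will adjust upward using the t distribution.

We will report a paired t test on log uptake, and percentage inhibition with its confidence interval. Because inhibitor results vary among laboratories, the analyst should check d against our pilot.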